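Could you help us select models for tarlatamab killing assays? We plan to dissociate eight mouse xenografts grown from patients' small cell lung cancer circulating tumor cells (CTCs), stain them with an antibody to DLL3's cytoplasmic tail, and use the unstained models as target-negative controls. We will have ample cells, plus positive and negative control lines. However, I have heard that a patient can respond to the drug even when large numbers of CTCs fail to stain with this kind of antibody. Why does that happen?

It does happen, even with controls working. Most patients with low tail scores progress, but a minority respond or stabilize. Where a response accompanies many negative CTCs, those cells can lack a normal splice variant of the tail.

An antibody tells you only about its own epitope, and tarlatamab attaches on the other side of the membrane. The leading explanation is that altered splicing beside the tail epitope stops the antibody binding while leaving the outer domain available. Less likely, the circulating cells really have little DLL3 and the response comes from deposits with more.

Be prepared for a similar mismatch in your xenografts, and check as follows.

1. Compare your antibody's epitope with the drug's binding region, and obtain a validated extracellular DLL3 antibody.
2. Divide each suspension into two staining aliquots and a reserve for restaining and RNA.
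3. Fix the staining aliquots, starting with 0.5% paraformaldehyde for 10 minutes. Permeabilize the one meant for the tail antibody and titrate around 0.375 μg/mL. Stain the other under the extracellular antibody's validated conditions.
4. Take both control lines through the same handling and both stains. They show that the reagents work, but cannot show that a model's DLL3 carries the tail epitope.
5. For each stain, divide positive tumor cells by all tumor cells, excluding mouse cells. Record tail negatives as "cytoplasmic epitope not detected".
6. Where only the extracellular stain is positive, sequence the tail-encoding region of the transcript. Try an antibody matched to tarlatamab's site as your first candidate for a new screen, and validate its cutoff in this material.

The paired stain matters most, since a supposedly negative model with surface DLL3 could make on-target killing look nonspecific. Choose your negative controls from preparations that fail to stain for both domains, and exclude any that stain on the outside alone.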